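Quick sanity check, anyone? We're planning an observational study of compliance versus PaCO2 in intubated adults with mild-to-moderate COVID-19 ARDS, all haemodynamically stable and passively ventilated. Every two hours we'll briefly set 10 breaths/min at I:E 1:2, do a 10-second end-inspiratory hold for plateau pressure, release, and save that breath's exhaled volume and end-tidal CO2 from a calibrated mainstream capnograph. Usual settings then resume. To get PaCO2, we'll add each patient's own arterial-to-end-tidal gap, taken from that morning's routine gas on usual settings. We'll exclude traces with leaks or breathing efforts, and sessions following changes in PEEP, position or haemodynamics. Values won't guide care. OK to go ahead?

The morning gap comes from an ordinary breath on usual settings. The end-tidal value it will be added to comes from a breath held in the lungs for ten seconds, after a change of rate. Does the same gap apply to both?

During the hold, blood keeps delivering CO2 to the alveoli, so alveolar PCO2 climbs towards the mixed venous level. Gas also has time to mix between well and poorly perfused regions and to diffuse into the conducting airways. The exhalation that follows will therefore be richer in CO2 than a normal one, while arterial CO2 has changed much less. The true gap for that breath shrinks and may even reverse. Adding the full morning gap would overestimate PaCO2, plausibly by several mmHg.

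Would that be a harmless constant offset? Probably not. The rise depends on lung volume, perfusion and unevenness of ventilation, all of which can vary with compliance in ARDS. The error could thus create or conceal the very association being studied. Briefly setting 10 breaths per minute adds another mismatch, since both expiratory time and minute ventilation may change without reaching a steady state.

The other safeguards do not address this. A calibrated capnograph will faithfully report the altered gas. Excluding leaks and efforts protects the plateau pressure, and excluding changes in PEEP, position and haemodynamics limits drift in the gap, but the hold occurs in every accepted measurement. Some drift over the day remains a risk, so these values will still be estimates. Keeping them out of clinical decisions protects patients without removing the bias.

Fortunately, the CO2 reading need not come from the breath used for mechanics, and the capnograph is already in the circuit.

Go ahead only with the CO2 sampling moved. Average end-tidal CO2 over several stable breaths on usual settings immediately before changing the rate, and add the morning gap to that. Then perform the manoeuvre and use the held breath for compliance alone.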